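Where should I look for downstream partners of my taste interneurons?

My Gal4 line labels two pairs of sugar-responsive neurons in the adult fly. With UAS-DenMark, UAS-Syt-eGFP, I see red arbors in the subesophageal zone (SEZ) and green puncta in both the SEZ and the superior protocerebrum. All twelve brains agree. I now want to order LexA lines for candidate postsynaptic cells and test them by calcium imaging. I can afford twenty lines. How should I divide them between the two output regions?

Best answer: Hold the SEZ order until you have imaged flies carrying your reporter without Gal4. This reporter can give aberrant green staining in the SEZ with unrelated drivers, so you could spend half your budget seeking partners for terminals that do not exist. A four-cell driver cannot prevent expression that is independent of Gal4, and twelve brains carrying the same reporter would share its background.

Here is how to decide.

1. Cross your exact stock to flies with no driver. Stain the offspring alongside fresh experimental brains and image them with identical settings. Leaving out the primary antibody will not do, since that does not test for unwanted GFP expression.
2. Pull up any images of unrelated drivers crossed to this stock. A green SEZ pattern that keeps returning is suspect.
3. Trace your cells separately with a membrane marker, ideally in single-cell clones. Check that the puncta follow their branches in single optical sections, because projections overlay unrelated fibers.
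4. Accept only puncta that follow those branches and are absent from, or clearly brighter than, the same spot in controls. Set the cutoff from the variation among control brains, and test the protocerebrum likewise.
5. If doubt remains, use tagged Bruchpilot-short with its own driverless control.

Order SEZ candidates if some puncta pass, as real terminals can sit amid background. If the controls reproduce the pattern, label it as background in your legend and spend the money on the protocerebrum. Local output would then be unproven, though still possible.

Meanwhile, say that the labeling suggests SEZ input and protocerebral output, and that the SEZ puncta were not interpreted because the reporter can stain there aberrantly. The warning rests on one laboratory's qualitative observation, so if your controls are blank in the SEZ, you can drop it.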